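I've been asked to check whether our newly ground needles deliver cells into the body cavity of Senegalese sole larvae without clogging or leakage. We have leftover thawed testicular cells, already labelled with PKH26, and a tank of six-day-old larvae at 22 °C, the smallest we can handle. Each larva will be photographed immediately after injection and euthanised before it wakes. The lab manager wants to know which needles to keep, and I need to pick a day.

Most people would simply use the young larvae already available. Is there any reason for me to wait? Stage matters when donor cells must incorporate into the gonad. For that, I would hold off until metamorphosis begins, around day 10 and 5.2 mm at 22 °C, since going earlier can lose over half the positives. These fish, however, will be photographed and euthanised straight away, so incorporation never enters the result. I'll inject today, check for fluorescence inside the cavity, and keep the needles that deliver cleanly.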